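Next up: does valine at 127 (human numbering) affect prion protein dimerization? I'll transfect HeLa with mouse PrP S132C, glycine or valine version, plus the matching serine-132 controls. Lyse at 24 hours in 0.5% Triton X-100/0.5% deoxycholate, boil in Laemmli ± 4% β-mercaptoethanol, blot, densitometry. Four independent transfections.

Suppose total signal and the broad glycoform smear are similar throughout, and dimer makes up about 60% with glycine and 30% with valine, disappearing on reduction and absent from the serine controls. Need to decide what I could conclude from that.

The cysteine acts as a proximity trap, forming a disulfide when two PrP molecules bring their 132 positions together. Loss of the upper band on reduction shows that it is disulfide-linked, and its absence from the serine controls ties it to the introduced cysteine. Similar total signal means that the valine version is not simply too scarce to find a partner.

One thing to consider is whether an extra cysteine, in a protein that already has a native disulfide, causes misfolding and retention in the ER. The dimer would then be a measure of stalled protein. For that to explain these numbers, more than half of the glycine version would have to be stuck, and about twice as much as for valine.

The blot would reveal retention on that scale. ER-retained PrP carries high-mannose glycans and runs as fairly sharp, faster bands, while the broad smear comes from complex glycans made in the Golgi. On reduction, the dimer joins the monomer pool, so a 60% immature fraction would visibly change the pattern relative to the serine controls. Instead, the smear is similar throughout. The bulk of the protein is therefore maturing normally in both cysteine constructs, and retention is not a credible explanation for the difference.

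For quantification, I'll take dimer divided by dimer plus monomer within each nonreducing lane, then compare glycine and valine paired by transfection, showing all four pairs and a confidence interval.

The conclusion would be that valine at human position 127 (mouse 126) roughly halves PrP dimer formation in HeLa cells, as measured by disulfide trapping at residue 132. The fraction falls from about 60% to 30%, with no evident change in expression or glycan maturation.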